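To learn how calcium shapes a sperm's stroke, biologists remove its membrane and power the tail with ATP. In zebrafish, an ATP level that works without calcium can leave calcium-treated cells motionless. The reason is unknown, but lowering ATP lets them beat.

Engineers face something similar when choosing DNA strands for sensors that detect a change of shape. At one test temperature, a strand may bind its target yet give no signal, probably because temperature alters its resting fold. In both trades, a uniform condition makes something capable look dead.

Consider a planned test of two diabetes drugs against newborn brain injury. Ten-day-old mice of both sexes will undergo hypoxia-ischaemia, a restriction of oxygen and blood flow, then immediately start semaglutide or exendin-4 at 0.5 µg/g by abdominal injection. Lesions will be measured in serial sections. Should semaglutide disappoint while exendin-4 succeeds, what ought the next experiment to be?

It ought to vary what was held equal. Different candidates tolerate different ranges, and a dose, like an ATP level or a temperature, can fall inside one and outside another. The resemblance ends there, for pups have a hazard of their own that also needs treating. After this injury, that much semaglutide can rapidly cause low blood sugar lasting a day or more, and some deaths. Exendin-4 does not. Since sugar shortage worsens brain damage, a useful drug is probably being made to look useless.

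Before investigating whether it reaches the brain, measure injured pups' glucose before treatment and 30 minutes, 2 hours and 24 hours afterwards. If it sinks, halve semaglutide to a single 0.25 µg/g injection and give glucose by mouth, beginning at 2 mg/g. Confirm that the readings recover, and judge protection against controls given glucose too.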